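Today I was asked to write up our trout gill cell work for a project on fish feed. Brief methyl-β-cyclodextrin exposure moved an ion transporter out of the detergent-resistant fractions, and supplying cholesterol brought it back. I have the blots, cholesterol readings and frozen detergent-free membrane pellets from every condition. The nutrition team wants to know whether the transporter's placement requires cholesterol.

A quick "yes" could credit the wrong lipid. Cyclodextrin can deplete phosphatidylcholine and sphingolipids even when total cholesterol holds steady, and added cholesterol might simply stand in for them. The evidence is mixed, so I need to check trout cells themselves.

I'll quantify all three classes in every pellet and calculate 1 − treated/vehicle, using amounts per milligram of protein because losing one class inflates the others' percentages. If cholesterol alone drops, and resupply normalizes it and the transporter, "yes" is supported. Otherwise, I can claim only cyclodextrin sensitivity reversed by cholesterol loading.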